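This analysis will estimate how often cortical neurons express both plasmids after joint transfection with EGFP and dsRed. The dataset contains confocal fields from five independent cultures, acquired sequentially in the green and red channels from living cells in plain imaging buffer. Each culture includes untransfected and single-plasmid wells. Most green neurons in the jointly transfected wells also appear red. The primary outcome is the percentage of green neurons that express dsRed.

Overlap can be inflated in immunostained samples when a rabbit anti-RFP also binds EGFP. These images record native fluorescence in living cells with no antibodies present, so that mechanism cannot operate and ordinary counting is appropriate.

We will subtract background, use the existing control wells to check bleed-through and fix thresholds, and outline green cell bodies. For each culture, we will divide the number above both thresholds by the number above the green threshold. We will report the mean and confidence interval across cultures as detectable co-expression.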